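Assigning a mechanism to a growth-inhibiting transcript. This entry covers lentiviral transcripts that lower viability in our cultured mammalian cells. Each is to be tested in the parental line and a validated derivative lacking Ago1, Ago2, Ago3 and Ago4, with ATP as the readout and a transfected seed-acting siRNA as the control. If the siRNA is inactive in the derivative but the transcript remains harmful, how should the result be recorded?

Record the remaining effect as independent of RNAi, using the standard comparison.

1. Transduce both lines with the transcript or empty vector at matched doses, so that the burden of transduction is comparable.
2. Transfect the seed-acting and non-targeting siRNAs in parallel, to show that the assay detects seed toxicity in parental cells.
3. Normalize ATP to the matching negative control within each line, because their baseline growth need not be equal.
4. Interpret the result from the genotype. Removing Ago2 alone from human colon cancer cells blocks transfected siRNAs while expressed shRNAs stay toxic. That result varies between labs, so users of single knockouts have to check their cells with an expressed control. This derivative lacks all four Argonautes. No guide can direct RNAi in it, whatever its sequence, abundance or delivery, and any toxicity left is necessarily of another kind.
5. Enter the transcript's effect in the derivative as RNAi-independent, with its size relative to empty vector, and proceed to the usual follow-up.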